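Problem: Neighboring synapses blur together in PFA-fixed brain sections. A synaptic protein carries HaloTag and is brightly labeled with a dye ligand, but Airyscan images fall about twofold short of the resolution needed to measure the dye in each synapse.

Remedy: Expand without softening, because hot SDS or protease can release dye-bearing protein. Anchor for 1 hour in 0.033 mg/ml acryloyl-X in PBS. Infiltrate for 30 minutes on ice with PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for 1 hour at 37°C, then give three 1-hour washes in pure water. Intact tissue in this gel stops near twofold, and PBS gives less. Results vary between labs, so first check one section for size, cracks and total fluorescence.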